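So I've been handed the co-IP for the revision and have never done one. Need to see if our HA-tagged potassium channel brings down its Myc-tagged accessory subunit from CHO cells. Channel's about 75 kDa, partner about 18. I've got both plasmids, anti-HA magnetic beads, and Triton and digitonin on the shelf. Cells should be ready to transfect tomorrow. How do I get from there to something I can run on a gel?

I'd lyse in 1% digitonin, which preserves membrane protein interactions better than Triton. Tomorrow, transfect one 10 cm dish per condition with about 10 µg total DNA: both plasmids, channel alone and subunit alone, balanced with empty vector. Subunit alone is the essential control because it reveals sticking to the beads.

Harvest after 24 to 48 hours, keeping everything cold until elution:

- Rinse with PBS and scrape into 0.5 ml of 50 mM Tris pH 7.4, 150 mM NaCl, 1 mM EDTA, 1% digitonin and protease inhibitors. Dissolve the digitonin beforehand as a 5% stock by heating, then cool it.
- Rotate for 45 minutes, spin at 16,000 g for 20 minutes, and save 5% of the supernatant as input.
- Rotate the rest with 25 µl of washed bead slurry for 2 hours. Keep the unbound fraction.
- Wash four times with 1 ml of buffer containing 0.1% digitonin, changing tubes on the last wash.
- Elute in 40 µl of 2x SDS sample buffer without reducing agent at 37 °C for 20 minutes. Remove the beads, then add DTT to 50 mM. This limits antibody light chain near your subunit. Don't boil any samples, as channels aggregate.

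Run input, unbound and eluate on a 4 to 20% gel and transfer to 0.2 µm PVDF. Cut at about 40 kDa and probe the top for HA and the bottom for Myc, ideally with rabbit antibodies if the beads carry mouse IgG.

You want Myc in the eluate only when the channel is present, with comparable Myc inputs. If the channel solubilises poorly, try 1% Triton. If the subunit sticks on its own, wash with 300 mM NaCl. If the channel comes down alone, shorten the washes or crosslink the cells with 1 mM DSP before lysis.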